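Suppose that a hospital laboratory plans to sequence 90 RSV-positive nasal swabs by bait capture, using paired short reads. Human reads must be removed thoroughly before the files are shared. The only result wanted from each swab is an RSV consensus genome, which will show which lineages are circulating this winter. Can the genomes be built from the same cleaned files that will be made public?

Start from what a swab yields: human, bacterial and viral fragments. A host filter discards whatever aligns to a human reference, so accepting weaker, partial alignments removes more reads. Whether that matters depends on what is calculated from the remainder.

A species count depends on each species clearing a detection threshold. In nasal metagenomes already cleaned with default Bowtie2 against GRCh38, a strict second pass lowers Sylph's bacterial count by about two-thirds. A diversity project therefore has to measure that effect and filter every sample alike.

A consensus genome depends instead on the viral reads covering each position. Strict filtering removes a negligible share of RSV reads and leaves coverage essentially unchanged. Since this laboratory wants only consensus genomes, the fall in bacterial counts has no bearing on its result, whatever causes that fall.

It follows that privacy should set the filter. Align the mates as unpaired reads to T2T-CHM13 with Bowtie2 `--very-sensitive-local`, and discard both whenever either aligns. Build the RSV genomes from the surviving pairs and deposit those same files.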